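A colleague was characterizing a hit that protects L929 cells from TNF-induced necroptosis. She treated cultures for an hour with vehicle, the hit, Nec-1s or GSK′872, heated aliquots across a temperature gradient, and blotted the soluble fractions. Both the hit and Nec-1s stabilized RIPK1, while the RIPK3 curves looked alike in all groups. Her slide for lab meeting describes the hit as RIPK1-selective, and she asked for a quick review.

Calling this hit selective could mislabel a dual inhibitor. GSK′872 binds and inhibits purified RIPK3, yet its cellular curve is expected to overlap with vehicle. Her RIPK3 blots therefore have no working positive control, and the slide should claim only RIPK1 engagement.

She should titrate the hit against recombinant mouse RIPK3 kinase domain in a dye-based thermal shift assay and an ADP-detection kinase assay, using GSK′872 at 30 µM and 1 µM, respectively. She can report that RIPK3 kinase domain binding is unlikely if the hit does nothing in either while GSK′872 works in both.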